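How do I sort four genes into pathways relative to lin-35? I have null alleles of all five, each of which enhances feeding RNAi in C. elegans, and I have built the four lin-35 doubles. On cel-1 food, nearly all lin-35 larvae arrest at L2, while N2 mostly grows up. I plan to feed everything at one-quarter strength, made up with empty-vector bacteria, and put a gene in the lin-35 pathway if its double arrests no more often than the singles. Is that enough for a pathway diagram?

Find the dose first, because quarter strength could leave every strain growing and put all four genes in one pathway by default. Since cel-1 hardly affects N2, even lin-35 may only just reach the knockdown needed for arrest. Replacing a third of the culture with vector can remove almost the whole phenotype.

Match the culture densities and try lin-35 on 100%, 85%, 75%, 67% and 50% RNAi culture by volume. Take the strongest mixture giving roughly 5–20% arrest, with two parts RNAi to one part vector as your first candidate. That low baseline is fine because you only need to see an increase. Go below 50% only if arrest stays high there. The evidence for this window is thin, so let your pilot decide.

Then run each double beside both singles on one batch of plates, with vector-only controls, avoiding high temperatures that can arrest lin-35 by themselves. If everything is near zero or near 100%, adjust the dose before drawing anything. With your nulls, a double that exceeds both singles supports separate pathways. Confirm it with another weak clone, such as myo-2.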